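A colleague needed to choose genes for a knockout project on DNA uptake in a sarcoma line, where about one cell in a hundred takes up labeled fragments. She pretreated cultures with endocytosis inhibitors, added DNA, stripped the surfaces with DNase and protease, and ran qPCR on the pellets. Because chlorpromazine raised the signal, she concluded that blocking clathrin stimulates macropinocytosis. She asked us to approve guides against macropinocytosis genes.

Hold the order, because the rise probably reflects membrane damage. When only 1% of cells take up DNA, equal loading of another 1% through leaks hides complete inhibition, and wider leakage multiplies the signal despite stripping. Repeat with an impermeant dye present during DNA exposure. Find doses in this line where the newly leaky fraction, weighted by relative DNA brightness, stays far below 1%. This safeguard is reasoned but untested, so inspect the cells too. Choose genes only after independent inhibitors reproducibly lower internalized DNA at those doses.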